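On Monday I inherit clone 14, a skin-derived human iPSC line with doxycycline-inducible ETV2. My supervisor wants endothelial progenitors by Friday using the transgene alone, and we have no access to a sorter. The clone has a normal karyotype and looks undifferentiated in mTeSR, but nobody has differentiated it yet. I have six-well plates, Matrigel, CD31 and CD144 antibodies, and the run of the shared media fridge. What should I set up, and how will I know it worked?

The bottle I choose on Tuesday matters most. The habit from mesoderm protocols is to seed thinly and feed Advanced DMEM/F12 with GlutaMAX and ascorbate. With ETV2 alone, that medium can leave roughly two thirds of the harvest outside the double-positive gate. It contains insulin, which lowers purity. However, mTeSR also contains insulin and does considerably better, so something else contributes. Richer media may keep unconverted cells alive, though that is unproven. Plain DMEM/F12 beats both, at the price of losing cells, so I must seed heavily.

1. On Monday I will plate single cells on Matrigel in mTeSR with 10 µM Y-27632. My default is 2 million per well, and because the clone is new I will also plate 1 and 3 million.
2. On Tuesday, 24 hours later, I will check for near confluence, rinse away the mTeSR, and add plain DMEM/F12 with 1 µg/mL doxycycline. I will add no serum, growth factors, ITS or standard B-27.
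3. On Wednesday and Thursday I will replace it with the same medium.
4. On Friday, at 72 hours, I will look for cobblestone morphology throughout. Colony-like aggregates would suggest unconverted cells.
5. I will harvest with Accutase, count viable cells, and measure CD31 and CD144 by flow, expecting over 95% double-positive. If purity is low, I will first check the medium formulation and starting confluence.
6. I will calculate yield as viable cells harvested × double-positive fraction ÷ cells seeded. It should be below one, and it tells me how many wells to plate next time.

If we need more cells, I can expand them afterward for two days on collagen IV in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2.

Few lines have been tried this way, so I will complete three independent runs before fixing acceptance limits. Friday's markers will not establish maturity or function.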